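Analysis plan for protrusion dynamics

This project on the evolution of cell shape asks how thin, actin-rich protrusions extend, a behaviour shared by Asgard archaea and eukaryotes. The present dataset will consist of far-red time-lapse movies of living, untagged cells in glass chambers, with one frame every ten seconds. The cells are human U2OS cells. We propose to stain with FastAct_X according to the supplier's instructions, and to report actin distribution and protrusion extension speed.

An actin probe's performance depends on the organism in which it is used. In Ca. Lokiarchaeum ossiferum, whose actin is divergent, FastAct_X and SiR-actin barely label. Work on that archaeon calls for original FastAct at 1:1,000 for at least three hours, with native speeds taken from unstained cells because the dye slows growth by about half.

Our cells are human, so they contain the kind of actin for which FastAct_X was developed. The archaeal ranking has no bearing on them, and we will proceed with the proposed stain.

We will follow the supplier's concentration and incubation time and image at 37 °C in normal culture conditions, using low illumination. Movies will be corrected for drift, and actin distribution will be described from background-subtracted intensity along each protrusion. Extension speed will be the change in length divided by the duration of each growth episode. As in any live staining experiment, we will check that shape and movement resemble those in an untreated well. Results will be summarised per cell and then per independent culture.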